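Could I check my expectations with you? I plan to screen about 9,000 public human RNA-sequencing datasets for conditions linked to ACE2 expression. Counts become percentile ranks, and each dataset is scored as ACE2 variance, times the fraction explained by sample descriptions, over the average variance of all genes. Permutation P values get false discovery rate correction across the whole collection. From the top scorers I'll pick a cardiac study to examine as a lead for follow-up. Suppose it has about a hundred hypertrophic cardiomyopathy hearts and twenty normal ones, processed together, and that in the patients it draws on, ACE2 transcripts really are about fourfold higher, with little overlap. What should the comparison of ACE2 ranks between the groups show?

Percentile ranking is well suited to microarray-like data, in which genes lie along a fairly continuous range of intensities. It silently relies on the gene of interest being clear of the detection floor, having room to move upward, and being ranked against a reasonably stable background. RNA sequencing can break the first condition, because thousands of genes tie at or near zero, and ACE2 is close to that floor in many tissues. In heart, however, it is readily detected and moderately expressed, far below the sarcomeric and mitochondrial transcripts at the ceiling. A fourfold rise should therefore carry it past a few thousand genes, as a rough estimate. Hypertrophy changes other transcripts too, but erasing that gain would require most of ACE2's neighbours in the ranking to rise nearly fourfold with it, which is implausible. Processing the hearts together also makes a large technical shift between groups unlikely.

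Choosing a top scorer from 9,000 datasets raises a second concern, since selection favours studies in which chance has enlarged the difference and passes over those showing little change. That matters most for small studies with marginal effects. Here the difference is real in the source population, and with a hundred patients and twenty controls, the standard error of the group difference is roughly a quarter of the within-group standard deviation. Little overlap implies a separation of about three standard deviations or more. Selection could add modestly to that gap, but it would account for only a small part of it.

The comparison should show clearly higher ACE2 ranks in the hypertrophic cardiomyopathy hearts, with little overlap and a permutation P value that survives false discovery rate correction, provided enough permutations are run. The shift might be roughly five to fifteen percentile points, depending on how many genes are ranked, so the fold change itself should be taken from normalised counts. The study would be a sound lead for follow-up.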